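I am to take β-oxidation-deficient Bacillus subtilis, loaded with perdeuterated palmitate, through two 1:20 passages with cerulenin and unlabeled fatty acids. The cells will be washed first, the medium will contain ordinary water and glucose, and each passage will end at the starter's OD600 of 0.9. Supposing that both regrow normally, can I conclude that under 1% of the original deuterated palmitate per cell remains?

Carryover of labeled medium is the obvious concern, but the wash deals with that.

I would be inferring a residue from dilution alone, which works only when nothing replenishes the departing material. For native fatty acids that would be unsafe. Clearing them and adapting the cells can take five to eight passages where arithmetic suggests two, perhaps because a little synthesis continues under cerulenin.

Could anything replenish the molecule I care about? It is perdeuterated, and cells living on ordinary water and glucose cannot make it. Even if the inhibitor leaked badly, every new chain would be unlabeled. The only deuterated palmitate available is what came in with the inoculum, which is exactly what the calculation counts.

Two passages to the same density therefore leave at most 1/400 of the starting amount per cell, or 0.25%. I can draw the conclusion, and will keep the schedule as it stands.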